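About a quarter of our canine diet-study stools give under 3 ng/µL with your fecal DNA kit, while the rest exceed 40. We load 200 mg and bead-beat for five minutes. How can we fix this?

My best bet is that 200 mg overloads the extraction for some stools. Dry or fiber-rich samples soak up lysis buffer, leaving a paste in which the beads barely move. Try 100 mg first, and check whether the failures cluster by diet, stool consistency or extraction batch.

These are the causes I'd consider, likeliest first.

1. The tube is overloaded. Look for little or viscous supernatant after spinning. Use 50 to 100 mg with the full buffer volume and disperse it completely before beating. If you add extra lysis buffer, scale the downstream reagents to the volume transferred.

2. The column is clogging or binding poorly. Fine particles, fat and mucus can leave liquid above the membrane. Repeat the clearing spin, avoid the pellet and any surface film, and check the binding buffer ratio.

3. Lysis is incomplete. If lumps remain or failures follow adapter position, beat for ten minutes at full speed on a vortex adapter with fewer tubes. Ten minutes at 65 °C beforehand also helps. On a high-speed homogenizer, five minutes is already plenty.

4. The aliquot contains little bacterial material. Homogenize the stool and avoid hair and grit. For watery samples, spin down a larger portion and extract the pellet.

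To separate these quickly, take three failed stools and one good one and extract each at 50, 100 and 200 mg, plus 100 mg with heating and longer beating. More DNA from less stool indicates overloading or clogging, while improvement only with the harsher treatment indicates poor lysis. Measure by fluorescence, since absorbance is unreliable near 3 ng/µL.

If yields stay low, elute in 50 µL and pass the eluate through again, or try a magnetic bead extraction. Your existing extracts may still be adequate for 16S if they amplify. However, if you change the lysis conditions, re-extract all study samples that way, because extraction differences can masquerade as diet effects.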